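In single-cell RNA-seq of horse bronchoalveolar lavage cells mapped to at least one EquCab3.0 annotation, the gene labelled RET ranks among the top markers separating mast cells from other cells, alongside MS4A2 and FCER1A. Meanwhile, the mast cell tryptase genes TPSAB1 and TPSB2 are reportedly missing under their usual names. Taking the symbols at face value, you could conclude that these cells lack tryptase and express the RET receptor kinase, then carry that reading into orthologue conversion or pathway analysis.

The likely explanation is that a tryptase gene has been given the symbol RET. Its encoded protein reportedly resembles human mast cell tryptases closely and retains their catalytic triad. Exactly which gene the counts represent is unresolved: it could be TPSAB1, TPSB2, a related tryptase or several paralogues together.

To see whether your data show this pattern, a workable approach is to identify the mast cell cluster by MS4A2 and FCER1A, then look for RET among its top 25 genes by log2 fold change. By default, treat RET in horse mast cells as a probable tryptase, and confirm its identity from its protein sequence before interpreting it.

To check, look up RET, TPSAB1 and TPSB2 in the exact annotation used to build your matrix. Align the RET entry's protein with the human tryptases NP_003285.2 and NP_077078.5. If it is a close match of about 275 residues with the His-Asp-Ser triad, and its counts fall in your mast cells, treat it as tryptase. If it is a kinase of about 1,100 residues, keep the label and search your reference with the human sequences to locate tryptase.

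The gene labelled RET marks horse lavage mast cells on both the HIVE and Drop-seq platforms. Which annotation releases or providers carry this label is unclear, so check yours whether it comes from NCBI or Ensembl. For other missing markers, tissues or species, examining the proteins behind a cluster's surprising top genes is a reasonable first step, though unproven as a general method.

If tryptase is already named and has counts in your matrix, use that entry. If your RET entry encodes a tryptase, report it as "tryptase (annotated as RET)" so the counts stay traceable, and correct the mapping before orthologue conversion or pathway analysis.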